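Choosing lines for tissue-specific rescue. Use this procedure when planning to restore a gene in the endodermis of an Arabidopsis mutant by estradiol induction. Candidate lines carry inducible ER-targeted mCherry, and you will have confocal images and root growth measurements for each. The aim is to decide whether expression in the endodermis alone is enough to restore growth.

1. Map expression with ER-targeted CFP under the same promoter. Inducible ER-mCherry can give neighbors a weak nuclear and cytoplasmic halo, making a specific line look broad.
2. Apply 10 μM β-estradiol for 24 hours and keep lines with clear CFP, because some show only mCherry.
3. Image wild type at identical settings, since autofluorescence can mimic or hide faint signal.
4. Count only clear ER signal, because the halo lacks that pattern. Very weak expression may escape detection.
5. Test rescue in lines whose ER signal is confined to the endodermis.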